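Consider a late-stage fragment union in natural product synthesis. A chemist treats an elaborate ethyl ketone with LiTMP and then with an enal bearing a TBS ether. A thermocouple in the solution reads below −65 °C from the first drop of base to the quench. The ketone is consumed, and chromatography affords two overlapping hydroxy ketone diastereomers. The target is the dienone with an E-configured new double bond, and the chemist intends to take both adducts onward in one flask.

Check the enolate's temperature history first, then proceed as intended. With such ketones, enolization above −30 °C can lead to substantial Z alkene after elimination. Here the solution never approached that temperature, so pooling is appropriate.

Acetylate the mixture in THF with acetic anhydride (4 equivalents) and DMAP (5 equivalents) for half an hour at 0 °C. Purify it, then eliminate overnight with DBU (35 equivalents) at ambient temperature. The E dienone should strongly predominate, and routine NMR of the crude product should show its β-proton near δ 7.0.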